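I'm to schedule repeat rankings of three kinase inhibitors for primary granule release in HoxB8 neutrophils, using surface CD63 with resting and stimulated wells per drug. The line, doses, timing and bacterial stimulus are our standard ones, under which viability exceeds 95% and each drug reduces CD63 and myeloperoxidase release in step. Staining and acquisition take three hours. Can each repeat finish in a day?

Toxicity is the obvious worry, but that viability disposes of it.

More interesting is that a single marker represents a single source, which fails whenever something unexamined shares it. In Arctic samples, primers trusted to detect one diatom genus amplify another too, inflating richness. For me, trouble would require CD63 to keep arriving after cargo stopped. That can happen with some pathways, probably via other vesicles, leaving half the signal despite a full block, and then only cargo gives a sound ranking.

But these exact drugs, with this stimulus, already move both readouts together. The paired wells also cover any lowering of resting CD63. I'll book three separate days, one per independent repeat, and rank on CD63 as planned.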